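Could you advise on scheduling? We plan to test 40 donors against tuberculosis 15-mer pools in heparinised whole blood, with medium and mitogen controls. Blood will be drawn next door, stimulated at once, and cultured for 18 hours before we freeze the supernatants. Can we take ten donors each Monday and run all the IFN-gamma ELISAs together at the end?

Yes, and the usual worry about uneven delays after collection doesn't arise, since you stimulate every sample immediately.

You are leaving a fragile ingredient in a reactive mixture, where losses grow with time. A drug metabolite can similarly vanish during lengthy plasma preparation, probably by breaking down. For that to spoil a culture, the ingredient must disappear while it's still needed. In week-long whole blood, peptides can give falsely weak responses, probably because proteases remove them while cells are proliferating. Reports are mixed, so anyone running that assay should check pools against recombinant protein, the preferred antigen there.

Your cultures end at 18 hours, however, and peptide pools work well overnight. Keep them, and book your four Mondays. Harvest at the same interval each time, freeze the supernatants, and put each donor's stimulated and control samples on one ELISA plate.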